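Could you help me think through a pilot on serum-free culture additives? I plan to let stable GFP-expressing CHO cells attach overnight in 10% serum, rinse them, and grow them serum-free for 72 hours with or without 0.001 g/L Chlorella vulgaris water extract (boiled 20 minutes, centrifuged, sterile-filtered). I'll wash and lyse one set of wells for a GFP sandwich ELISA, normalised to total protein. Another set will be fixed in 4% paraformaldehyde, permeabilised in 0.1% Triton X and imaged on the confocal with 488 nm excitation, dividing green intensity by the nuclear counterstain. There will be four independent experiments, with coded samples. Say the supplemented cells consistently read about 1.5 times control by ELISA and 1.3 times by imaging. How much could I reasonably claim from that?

Your cells spend the night attaching in serum, then abruptly lose most of their growth factors at the rinse. Over the following hours translation slows, and over three days division slows and some cells may detach. GFP is long-lived, with a half-life of roughly a day, so the endpoint integrates their recent history. Supplemented cells could therefore be maintaining expression while controls decline. That would still be a real benefit. Simply having more surviving cells would not explain it, because both readings are normalised, and larger cells alone would not raise GFP per unit protein.

The cells also sample the extract throughout, so I considered whether algal material could masquerade as GFP. At 1 μg/mL there is very little of it. Boiling water extracts chlorophyll poorly, chlorophyll emits mainly red, and any green-emitting flavins should be small beside the riboflavin already in the medium. Washing and permeabilisation remove more soluble material. To explain your result, the residue would have to supply 30% of the cells' green signal and also bridge two GFP antibodies in the ELISA. That is very unlikely.

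At harvest, a few minutes of washing cannot appreciably change the GFP pool. Fixation may dim it, but should do so similarly in both groups. The gap between 1.5 and 1.3 is unsurprising, since the denominators differ, the ELISA can detect nonfluorescent GFP, and imaging background compresses ratios.

You could reasonably claim that this extract gives roughly 30–50% more cellular GFP than unsupplemented medium after 72 serum-free hours in this CHO line, supported by two different measurements. Report 1.5-fold per total protein and 1.3-fold per nuclear signal separately. It is a sound pilot result, though it does not yet establish faster synthesis, better growth, higher secreted yield or equivalence to serum.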